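A quick look at O4 staining suggests that the factor Sox10 alone turns rat fat stromal cells into myelin-forming oligodendrocytes. In fact it induces this identity marker without full conversion, so counting stained cells exaggerates success.

Similarly, a Rorc reporter used to count mouse innate lymphoid cells also labels T cells. Those showing little receptor evade the usual exclusion and inflate the count. In each case, a supposedly distinctive label is shared, and only independent evidence separates its bearers.

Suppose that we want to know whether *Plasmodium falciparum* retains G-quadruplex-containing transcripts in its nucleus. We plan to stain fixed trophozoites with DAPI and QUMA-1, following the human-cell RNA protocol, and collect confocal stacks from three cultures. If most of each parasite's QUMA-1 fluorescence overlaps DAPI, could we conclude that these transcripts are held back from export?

This inference lets one stain establish identity in a new organism, where anything else it marks will lend its location to the target. QUMA-1 stands where O4 and the reporter stood, and DNA replaces the unconverted cells and T cells. We could announce RNA retention while looking at chromosomes. Nor can we simply exclude the nucleus as we would unwanted cells, since that is where the proposed RNA lies.

The overlap would not establish retention. In fixed parasites, much QUMA-1 signal is nuclear and DNase-sensitive, and only some is RNase-sensitive, so the total overstates RNA. Identify its source as follows.

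1. Prepare parallel fixed, permeabilised slides of matched stages.
2. Incubate for one hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, both treatments, or buffer.
3. Stain with 1 µM QUMA-1 and DAPI, and confirm that DNase removes the DAPI signal.
4. Measure nuclear and cytoplasmic fluorescence separately where resolution allows.
5. Accept only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplexes.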